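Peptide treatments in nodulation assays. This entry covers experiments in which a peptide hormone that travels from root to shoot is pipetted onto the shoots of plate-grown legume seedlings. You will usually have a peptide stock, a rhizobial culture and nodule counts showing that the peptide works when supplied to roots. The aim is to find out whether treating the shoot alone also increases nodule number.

1. Prepare water and tenfold dilutions from 1 pM to 1 µM, because the root dose can reverse its effect on shoots. In Medicago, SymCEP7 works best on roots at about 1 µM. On petioles, it promotes nodulation at 10 pM to 10 nM, does nothing detectable at 100 nM, and reduces and delays nodulation at 1 µM. Other peptides, species and conditions need their own curves.

2. Grow about 24 seedlings per dose on sloped, nitrogen-free agar. Keep shoots off the medium so that the routes stay separate.

3. Put 10 µl on the cotyledon petioles of four-day-old plants and top up daily for five days. Avoid runoff, which would dose the roots.

4. Begin by inoculation, because the root zone is only briefly susceptible. Starting a day later appears ineffective, although evidence is limited. Root comparisons need 48 hours of pretreatment because uptake is slow.

5. Count early and at 14 days to reveal delay.

6. Compare each dose with water using two-sided tests, since a monotonic fit conceals reversal. Repeat independently.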